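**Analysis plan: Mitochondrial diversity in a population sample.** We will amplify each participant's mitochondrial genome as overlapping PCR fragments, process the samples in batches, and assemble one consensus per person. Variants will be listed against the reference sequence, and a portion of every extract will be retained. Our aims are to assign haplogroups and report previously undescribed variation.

Whenever one fragment contradicts the lineage of the others, both sides will be retested from the retained extract. We will sequence the full discordant fragment, overlaps included, and lineage-distinguishing sites in at least one majority fragment, or all where DNA permits. Repeating only the discordant fragment is insufficient because occasionally it alone belongs to the participant.

A fragment that changes to match a reconfirmed majority will be replaced completely. A changed majority will trigger whole-genome resequencing. Private variants will be accepted only when both sides reproduce and fit one lineage.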